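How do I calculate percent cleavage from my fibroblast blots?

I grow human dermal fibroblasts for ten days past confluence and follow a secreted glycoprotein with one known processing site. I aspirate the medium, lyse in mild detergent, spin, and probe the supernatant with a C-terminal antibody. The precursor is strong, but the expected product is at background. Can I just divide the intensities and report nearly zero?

Not yet. Product / (product + precursor) estimates the steady-state cleaved fraction only when both are recovered and detected comparably. Your product could have left with the medium or stayed in the matrix.

Fly embryo Slit is a useful warning. Some groups find its C-terminal fragment easily at roughly 80 kDa, while others need collagenase to see it reliably, at roughly 40 kDa. No one knows why, and matrix retention remains an interpretation that you should test for your own protein.

Begin by probing the other end, because an N-terminal fragment reveals cleavage even without its partner. Look for C-terminal bands at unexpected sizes too. Then blot the conditioned medium and hot SDS extracts of the pellet and whatever remains on the dish.

To test retention, incubate washed cell layers with and without type VII collagenase, starting near 0.9 mg/mL in PBS for 20 minutes at room temperature. Blot both the liquid and the residue, and verify that the enzyme cannot generate the product from soluble precursor. Only after these checks should you weigh degradation or poor cleavage as explanations.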